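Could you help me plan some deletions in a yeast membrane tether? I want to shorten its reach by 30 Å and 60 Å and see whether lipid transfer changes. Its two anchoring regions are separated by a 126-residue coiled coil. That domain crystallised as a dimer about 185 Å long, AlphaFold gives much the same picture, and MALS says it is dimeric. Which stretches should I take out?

Your deletions depend on that 185 Å span, which has not been measured in solution. Two chains doubled back into a four-helix bundle would satisfy MALS equally well, and AlphaFold can share a crystal's preference among packings of similar energy. In that case, a central deletion might remove a turn and even increase the reach.

First, check the wild-type mass over a tenfold concentration range, and collect size-exclusion-coupled X-ray scattering (SEC-SAXS) data where the dimer dominates. Take the length from the distance distribution, P(r). Find the cross-sectional radius by fitting ln[qI(q)] = constant − q²Rc²/2, keeping qRc below about 1.3.

If you find roughly 185 Å and 8–9 Å, and the completed crystal model fits the curve, remove 21 and 42 residues from regular heptad regions. At 1.5 Å per residue, these come close to your targets while preserving the repeat.

If you find about half the length and 10–14 Å, build and fit a hairpin model before ordering anything, because the anchors may sit side by side. Either way, measure the shortened proteins too before interpreting lipid transfer.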